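An immunologist would naturally assume that a probe binding a T cell's antigen receptor finds every cell of that specificity. Yet in tumours after vaccination against a self antigen, it can find fewer than a functional assay does, probably because impaired cells have too few or too weak receptors.

Microglia, the brain's immune cells, are routinely selected by the surface protein CD11b. When they develop without a particular actin regulator, some lose much of that protein, for unproven reasons, and selection risks discarding them. In both cases, altered cells fail the test of membership.

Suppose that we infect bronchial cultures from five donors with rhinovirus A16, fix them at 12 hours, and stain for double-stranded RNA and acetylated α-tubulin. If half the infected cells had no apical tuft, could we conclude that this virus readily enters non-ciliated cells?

The tuft is our membership test, as the probe and CD11b are theirs, and infection might alter it. Here the missed cells would also be credited to another class, creating a false target for the virus.

With rhinovirus C, ciliated cells can lose apical tubulin by 12 hours while their lineage factor, FOXJ1, persists. Even that finding is inconsistent between laboratories, and for A16 it remains a suspicion. Test it before drawing the conclusion.

1. Add FOXJ1 and nuclear stains, setting thresholds on donor-matched mocks.
2. Assign identity by FOXJ1, and separately record tubulin as apical, dispersed or absent.
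3. Compare untufted FOXJ1-positive cells among infected cells, neighbours and mocks. An excess with infection favours damage.
4. Verify that tufted infected cells keep FOXJ1, then count as non-ciliated only cells lacking both.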